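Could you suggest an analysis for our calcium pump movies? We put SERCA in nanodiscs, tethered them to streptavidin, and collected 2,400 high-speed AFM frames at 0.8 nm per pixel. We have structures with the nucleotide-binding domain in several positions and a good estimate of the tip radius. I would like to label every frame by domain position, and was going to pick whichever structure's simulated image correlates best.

I would train a classifier on simulated scans instead. Tethered discs wobble between lines, and correlation can choose the wrong structure to fit the resulting jagged rim, however well you know the tip.

Cluster molecular dynamics snapshots spanning the transition into states. Render thousands of snapshots with varied poses and tips, once cleanly and once with each line independently displaced from the starting pose. Use Gaussian standard deviations of 0.9 nm sideways, 2.5° in tilt, and 5° in-plane, limited to 1.2 nm, 5°, and 10°, plus 0–0.3 nm white noise. Above all, raise the jitter until it covers your roughest frames.

With a million or more min–max-scaled pairs, train a vision transformer to classify and denoise, using cross-entropy plus 100 × mean squared error against the clean image. Feed it centered, cropped frames with zeroed backgrounds. Then orient only the assigned state's central structure against each denoised frame.

Support from real data is still slim, so test on distorted images from unused trajectories and merge states that get confused.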